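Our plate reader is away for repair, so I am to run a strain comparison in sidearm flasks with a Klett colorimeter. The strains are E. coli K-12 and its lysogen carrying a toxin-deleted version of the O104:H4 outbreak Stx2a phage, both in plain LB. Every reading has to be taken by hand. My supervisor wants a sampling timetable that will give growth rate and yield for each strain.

Most people would read the flasks through exponential growth, go home, and take one endpoint next morning. That skips the hours I most need. With the intact phage, K-12 can double normally, then crash early in stationary phase to about 10-30% of the parent's final turbidity, apparently through spontaneous induction. A colorimeter loses signal from lysed cells just as a plate reader does, and a lone endpoint would look like poor metabolism.

I will arrange shifts for a 24-hour pilot, reading half-hourly around the plateau, and report doubling time, peak, final value and 1 − final/peak.

I will also save exponential starter and final whole culture for qPCR. With ΔCt = Ct(phage) − Ct(chromosome), the copy increase is 2^(ΔCt starter − ΔCt final). A large increase alongside falling turbidity supports induction.

The evidence for this crash is narrow and does not cover toxin-deleted derivatives or other aeration conditions, so the pilot sets my timetable. I would not expect it automatically of 933W, whose uninduced lysogens can release no detectable phage.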